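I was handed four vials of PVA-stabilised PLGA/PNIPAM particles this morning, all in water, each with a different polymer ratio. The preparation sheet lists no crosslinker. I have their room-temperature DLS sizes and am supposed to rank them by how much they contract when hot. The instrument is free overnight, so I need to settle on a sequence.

An overnight staircase could make all four look inert. Uncrosslinked PNIPAM ends up larger when warmed slowly through its transition, and holding it in water won't undo that. I'll jump each vial from 25 to 60 °C at matched concentration and rate, at least 10 °C/min, wait about 30 seconds, and read five times. Then I'll cool it and check recovery.

I'll rank by 100 × (1 − hot diameter/cold diameter), noting the achieved rate, weighting, medium and time since heating. Transition temperatures can come from a separate stepped run.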